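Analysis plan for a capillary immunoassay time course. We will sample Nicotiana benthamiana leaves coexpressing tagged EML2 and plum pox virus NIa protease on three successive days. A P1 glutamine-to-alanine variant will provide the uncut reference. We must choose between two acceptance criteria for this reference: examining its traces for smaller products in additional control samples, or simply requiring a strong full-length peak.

Each trace pools cut and uncut molecules, so partial cleavage can leave a strong intact peak. We will therefore look for products. Plum pox protease does cut this EML2 variant in leaves, though less efficiently than wild type.

Both substrates, tagged at each terminus, will be run with active and inactive enzyme. Acceptance requires clear wild-type cleavage and no variant products. Activity-dependent peaks near the wild-type fragment sizes will disqualify the variant. Our first replacement candidate will then carry alanines at P2 and P1, and we will adopt it only after it passes the same test.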